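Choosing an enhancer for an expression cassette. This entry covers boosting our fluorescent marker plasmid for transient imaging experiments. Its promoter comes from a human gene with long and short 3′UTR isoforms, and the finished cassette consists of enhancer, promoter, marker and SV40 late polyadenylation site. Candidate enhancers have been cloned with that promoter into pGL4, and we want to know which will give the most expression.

The usual luciferase comparison has one relevant flaw: its efficient SV40 site hides enhancers that improve cleavage at a weak proximal site. Our finished cassette uses that same SV40 site, however, so the usual comparison is right.

1. Transfect equimolar reporters, with and without each enhancer, into the imaging cell line, because activity depends on cell type.
2. Normalize to cotransfected Renilla to correct for delivery.
3. Rank by fold gain over the promoter alone and drop flat candidates, because helping a weak site would not benefit this cassette.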